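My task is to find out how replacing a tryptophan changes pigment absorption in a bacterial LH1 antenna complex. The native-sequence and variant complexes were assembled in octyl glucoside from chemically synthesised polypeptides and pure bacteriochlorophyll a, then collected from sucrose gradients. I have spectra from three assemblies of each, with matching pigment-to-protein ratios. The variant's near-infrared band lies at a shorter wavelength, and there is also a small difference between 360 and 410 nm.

The short-wavelength feature makes me pause, because complexes extracted from photosynthetic membranes can bring along unequal amounts of loosely held carotenoid. That distorts a subtraction at 350–520 nm, and the way to expose it is to compare differences before and after an additional mild gradient.

These complexes, however, were built from synthetic polypeptides and a single pure pigment. No carotenoid ever entered the tubes, so I have no reason to repurify them on that account.

I will do the ordinary analysis. After subtracting matched blanks and correcting baselines, I will scale each spectrum to the area of its whole near-infrared band, using equal pigment counts. Then I will average the assemblies and take variant minus native. Differences among the three native assemblies will show me how small a feature I can trust.

A positive lobe on the short-wavelength side of a negative one will describe the blue shift. If the 360–410 nm feature also exceeds the scatter, I will report it as a change in bacteriochlorophyll Soret absorption.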